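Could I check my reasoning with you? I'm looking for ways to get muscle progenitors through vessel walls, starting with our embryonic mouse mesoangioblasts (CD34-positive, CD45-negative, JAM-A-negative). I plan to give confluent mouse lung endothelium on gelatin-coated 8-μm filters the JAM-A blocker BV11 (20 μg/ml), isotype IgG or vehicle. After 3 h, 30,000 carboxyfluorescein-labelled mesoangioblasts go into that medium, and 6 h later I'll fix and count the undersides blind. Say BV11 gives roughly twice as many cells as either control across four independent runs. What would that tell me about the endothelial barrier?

The antibody stays in the chamber when the mesoangioblasts arrive, so it's fair to ask whether it could make them more motile. To double passage that way, it would need something to bind. Your cells lack JAM-A, and CD45-negative mesoangioblasts are unlikely to carry appreciable Fc receptors. The isotype arm also covers general IgG effects, so I would dismiss this route.

What comes with the antibody could matter too, because azide or endotoxin can disturb endothelium over nine hours. That would require the BV11 stock to differ substantially from the control IgG, which is unlikely with matched, preservative-free, low-endotoxin preparations.

The label can leak from cells, and fixation can dim it, but both apply equally to every arm. Leaked dye is heavily diluted in the medium and is unlikely to turn endothelial cells into convincingly bright false positives. The gelatin, pores and handling are also shared, and six hours is too short for proliferation to create a twofold difference. None of these gives BV11 a plausible artificial advantage.

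I would therefore read the result as you hope: blocking endothelial JAM-A makes this monolayer about twice as permissive to mesoangioblast passage over six hours, implying that JAM-A normally helps restrain their crossing. Looser junctions are the likeliest explanation, although the counts alone don't establish the route or show greater leakiness to solutes. It is a sound basis for testing delivery across muscle vessels in vivo.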